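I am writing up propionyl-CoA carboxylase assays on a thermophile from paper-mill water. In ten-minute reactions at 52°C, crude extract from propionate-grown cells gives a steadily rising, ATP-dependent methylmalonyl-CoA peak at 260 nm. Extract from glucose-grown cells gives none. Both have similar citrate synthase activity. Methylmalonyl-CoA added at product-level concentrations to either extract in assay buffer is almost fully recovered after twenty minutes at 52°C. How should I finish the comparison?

A missing peak can mislead when hot extract hydrolyzes the thioester faster than it can build up. Your added methylmalonyl-CoA survives in both extracts for twice the assay duration, so that loss is not occurring, and direct HPLC is adequate.

1. Prepare a methylmalonyl-CoA calibration curve in stopped assay mixture and establish the detection limit.
2. Convert the peak areas to amounts and fit the linear part of each time course. Subtract any slope in the control without ATP.
3. Divide the net slope by the protein in the reaction to obtain nmol per minute per mg. Confirm that doubling the active extract doubles product formation.
4. Mix the two extracts to check whether the glucose-grown preparation contains an inhibitor.
5. Repeat with independently grown cultures.

Report a specific activity for the propionate-grown cells and "below detection," with the limit, for the glucose-grown cells. Their similar citrate synthase activities argue against a failed extraction. If mixing reveals no inhibition, you can conclude that carboxylase activity depends on the growth substrate.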